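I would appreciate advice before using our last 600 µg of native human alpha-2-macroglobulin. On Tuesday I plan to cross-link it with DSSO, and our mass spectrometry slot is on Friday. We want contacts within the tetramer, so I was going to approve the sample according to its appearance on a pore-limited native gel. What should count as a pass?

A pass is enough tetramer recovered by size-exclusion chromatography. Expect some dimers on your gel: DSSO-treated native alpha-2-macroglobulin partly splits there while staying mostly tetrameric in solution, so that test could fail a usable sample.

Reserve a solvent-only control, and run it and the quenched reaction over Sephacryl S-300 HR at matched concentrations. If the control dissociates, fix the preparation or column conditions. If it holds but too little treated tetramer remains, reject the batch. Otherwise, collect the tetramer peak without shoulders and digest it for Friday, gel dimers notwithstanding.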